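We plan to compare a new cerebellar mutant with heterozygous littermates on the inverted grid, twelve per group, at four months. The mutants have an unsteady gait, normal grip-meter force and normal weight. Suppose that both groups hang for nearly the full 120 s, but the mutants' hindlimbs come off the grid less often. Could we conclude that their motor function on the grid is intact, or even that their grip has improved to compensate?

Both conclusions treat the absence of an event as proof of ability. Yet an animal can avoid an event by never attempting the manoeuvre that produces it. Relinquishing support probably takes some confidence in one's balance, so a low count may reveal restriction.

In your experiment, the heterozygotes would be free to explore and hang by two paws, while the unsteady mutants kept all four engaged. Their strength would carry them to the cutoff, where latency can't distinguish anyone. You would be describing a possible sign of ataxia as an advantage.

Fewer hindlimb releases with similar latencies is a pattern that ataxic mice can show, and healthy controls may release many times as often. To support that reading, have a blinded scorer separate releases with the forepaws holding from real missed grasps. Look also for more frequent pauses in the mutants, using a minimum near 1 s, since they tend to last under 3 s. Then run Spearman correlations against beam walking within each genotype. Releases should go with fewer missteps, and immobility with slower crossings. The evidence is narrow, and these scores can't exclude fatigue or reduced exploration, so even then report the result only as consistent with impaired coordination.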